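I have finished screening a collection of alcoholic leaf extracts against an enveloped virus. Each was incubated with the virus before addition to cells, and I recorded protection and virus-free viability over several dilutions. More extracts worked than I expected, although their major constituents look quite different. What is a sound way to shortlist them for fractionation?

Different major constituents can conceal a shared minor one. Pheophorbide A forms from chlorophyll, occurs in most such extracts, and can produce an entire hit at one part per thousand, even when incubation is dark. Neither high protection nor the pigment's mere presence tells you whether anything else is active.

Determine its mass fraction by HPLC at 650 nm, calibrated with authentic material. Obtain three independent dose-response curves for that material under your screening conditions, including lighting. Experience elsewhere is inconsistent, and these curves are your check: if the pigment is inactive at the levels present, correction adds little.

Otherwise, fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection and h is steepness. Evaluate it at c = extract dose × mass fraction, and subtract the answer from measured protection. Work at non-toxic doses where the prediction stays clear of saturation.

Shortlist extracts giving more than 80% protection with a significant surplus. Allow about ten percentage points for noise until your controls give a better estimate, and include prediction error. Rank by surplus, breaking ties by lower effective dose.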